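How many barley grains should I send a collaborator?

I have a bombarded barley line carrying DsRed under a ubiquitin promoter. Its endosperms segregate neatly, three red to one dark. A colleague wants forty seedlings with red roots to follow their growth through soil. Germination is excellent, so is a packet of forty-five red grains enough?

Best answer: Germinate some before you post anything. In bombarded cereals, red endosperm can accompany a dark seedling despite a constitutive promoter and tidy segregation. The shortfall in wheat averages roughly a tenth, but occasional events give no expressing seedlings. Barley's rate may differ, so measure yours.

Halve about thirty red grains and some dark ones, germinate the embryo halves, and match each root to its endosperm. Divide forty by the fraction of red grains giving red roots, then add spares. If none do, use another event. Your colleague should still select on root fluorescence.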